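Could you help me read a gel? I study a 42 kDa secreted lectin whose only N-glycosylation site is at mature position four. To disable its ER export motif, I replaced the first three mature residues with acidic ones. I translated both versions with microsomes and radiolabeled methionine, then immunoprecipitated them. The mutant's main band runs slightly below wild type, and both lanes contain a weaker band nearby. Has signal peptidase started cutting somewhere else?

Check for a missing glycan first. Acidic residues between the cleavage site and a close sequon can prevent glycosylation while cleavage stays normal. Wild type can be glycosylated despite binding its export receptor right beside the site, leaving the mutant 2–3 kDa lower.

1. Change the acceptor asparagine to glutamine in wild type, your mutant and a cleavage-blocked construct. These are your glycan-free standard, double mutant and uncleaved standard.
2. Translate all five with microsomes and compare them with and without proteinase K. Read only protected bands, since untranslocated precursor can resemble glycoprotein.
3. Run them side by side until the 17 kDa marker leaves the gel.
4. If your mutant aligns with both the glycan-free standard and the double mutant, below wild type, it is cleaved but unglycosylated. If it runs above its double mutant, it carries a glycan. If those two references differ, use the uncleaved standard to separate failed cleavage from a charge effect.
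5. Digest with Endo H. Wild type should drop, while an unglycosylated mutant stays put.

The evidence is narrow, labs report mixed results, and some acidic mutants keep their glycan, so let these lanes decide.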